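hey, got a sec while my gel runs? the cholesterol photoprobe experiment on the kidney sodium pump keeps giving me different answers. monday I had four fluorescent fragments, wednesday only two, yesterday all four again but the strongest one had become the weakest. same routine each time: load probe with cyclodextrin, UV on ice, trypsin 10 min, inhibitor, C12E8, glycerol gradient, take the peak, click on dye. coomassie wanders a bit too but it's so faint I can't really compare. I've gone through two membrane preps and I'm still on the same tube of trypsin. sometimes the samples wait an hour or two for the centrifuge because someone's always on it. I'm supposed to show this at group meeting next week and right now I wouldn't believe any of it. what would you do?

I'd suspect trypsin is still cutting during that variable wait, especially once C12E8 exposes new sites. Stop with a fivefold weight excess of soybean inhibitor plus 1 mM AEBSF, then pellet and wash the membranes before adding detergent. Book the centrifuge, solubilize only when it's free, and use fresh single-use trypsin aliquots.

To test it, split one labeled digest between your old and new stops, solubilize, and sample at zero and two hours. TCA precipitate immediately, skip the gradient, then redissolve, click and run. If only the old stop drifts, blame trypsin. Use a sensitive stain after scanning, since steady protein with wandering fluorescence points to the click (make fresh ascorbate).

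If everything holds, the nicked pump may be shedding fragments in detergent, which needn't visibly shift the peak. Click and run every fraction and the pellet beside unfractionated digest. Identify cholesterol-competable bands by mass spec before saying where the label lies, since shed pieces can travel with labeled contaminants.

The stop comparison plus two repeats would make a solid group meeting.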